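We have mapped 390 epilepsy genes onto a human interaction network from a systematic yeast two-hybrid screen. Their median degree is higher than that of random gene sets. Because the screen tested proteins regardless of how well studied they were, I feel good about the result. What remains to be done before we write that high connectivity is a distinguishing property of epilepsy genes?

You still need to compare them with non-disease genes that do similar work. Systematic screening reduces study bias, but epilepsy genes concentrate in processes such as synaptic signaling, and processes really differ in connectivity.

1. Take Gene Ontology biological process annotations with their ancestors, dropping electronic and interaction-derived evidence. Keep terms covering at least 500 genes whose children each cover fewer, adjusting the cutoff to get several dozen.
2. Use only annotated network genes, and remove epilepsy and related disease genes from the control pool.
3. Draw a control set as large as your remaining list. Score it by summing, over terms, the squared difference between disease and control gene counts.
4. Propose replacing a random member with a random pool gene outside the set, accepting only lower scores. Swapping is necessary because genes carry several terms at once. Stop at zero or 100,000 proposals, checking for a plateau.
5. Repeat independently 1,000 times.

At each degree quartile, estimate p as the fraction of sets at least as extreme. Report unmatched results too. If the gap disappears, functional composition could explain it.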